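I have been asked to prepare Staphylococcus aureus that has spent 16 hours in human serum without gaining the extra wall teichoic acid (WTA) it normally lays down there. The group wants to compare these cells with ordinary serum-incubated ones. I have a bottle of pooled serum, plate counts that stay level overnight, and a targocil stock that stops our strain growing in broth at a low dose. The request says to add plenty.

How would I know that plenty was enough? These cells do not multiply, so there is no growth for the drug to stop. Targocil inhibits WTA export, yet in serum it can leave D-alanylated WTA above broth levels even at 128 µg/ml. Nobody knows why.

I will target the first enzyme, TarO, with tarocin A1 at 64 µg/ml and, separately, tunicamycin at 128 µg/ml, throughout the incubation. I want both because tunicamycin can also inhibit peptidoglycan synthesis. Exponential broth cells and serum-only cells will be my controls, with one serum batch and viable counts to exclude killing.

Above all, I must measure the polymer. I will extract equal cell numbers, quantify WTA on an alcian blue-stained native polyacrylamide gel, and assay D-alanine enzymatically. For each, (inhibitor − broth)/(serum − broth) gives the fraction of the rise remaining. Near zero means the gain is blocked, although the old WTA stays. Otherwise, I change the dose or drug. These doses come from one strain background, so I will hand over nothing unchecked.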